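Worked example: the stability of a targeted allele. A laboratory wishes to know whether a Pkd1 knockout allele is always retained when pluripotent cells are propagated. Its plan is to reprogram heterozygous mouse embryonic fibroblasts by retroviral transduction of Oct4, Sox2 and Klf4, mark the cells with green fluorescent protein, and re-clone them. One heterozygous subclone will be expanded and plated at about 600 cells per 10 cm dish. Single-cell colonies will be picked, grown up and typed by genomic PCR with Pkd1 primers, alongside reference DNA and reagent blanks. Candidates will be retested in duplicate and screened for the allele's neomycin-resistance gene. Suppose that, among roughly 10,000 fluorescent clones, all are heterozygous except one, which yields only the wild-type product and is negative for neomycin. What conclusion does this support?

My PCR reports which templates are in the tube, so I need to ask whether something other than allele loss could give a wild-type product alone. If the allele were always retained, every properly typed clone should show both products and neomycin. A mutant product might occasionally drop out, but dropout would have to recur in duplicate and also affect a separate neomycin target while sparing the wild-type product. That is very unlikely.

Could I be typing the wrong cells? Wild-type feeders, if used, could add a wild-type band, but they would hardly hide both mutant targets in an expanded colony. A stray wild-type pluripotent cell deserves more thought, since one in 10,000 would suffice. However, the culture descends from one heterozygous subclone, which excludes a carry-over from the original fibroblasts, and the exceptional clone is fluorescent. An intruder would have to come from another green line, and none is described. Matching retroviral integration sites would confirm its parentage.

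I also ask what the remaining band tells me. It looks the same with one wild-type copy or two, so mitotic recombination, chromosome loss with reduplication and deletion all fit. That limits what I can say about mechanism, but each is a real loss of the allele.

I conclude that the knockout allele is not always retained: it was lost during propagation in roughly one of 10,000 clones, a plausible frequency for spontaneous loss of heterozygosity. One event gives only a rough frequency, and claiming two restored wild-type copies would require copy-number and flanking-marker data.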